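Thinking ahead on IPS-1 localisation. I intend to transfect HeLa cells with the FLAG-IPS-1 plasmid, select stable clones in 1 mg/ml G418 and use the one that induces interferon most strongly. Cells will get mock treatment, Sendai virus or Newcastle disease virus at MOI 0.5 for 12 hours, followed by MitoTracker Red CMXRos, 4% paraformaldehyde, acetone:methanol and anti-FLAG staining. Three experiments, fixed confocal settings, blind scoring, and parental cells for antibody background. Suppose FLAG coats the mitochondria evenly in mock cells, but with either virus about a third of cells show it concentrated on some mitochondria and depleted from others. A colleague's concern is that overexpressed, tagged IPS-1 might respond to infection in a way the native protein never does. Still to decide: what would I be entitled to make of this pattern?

The comparison is between infected and mock cells of one clone, so the tag, integration site and starting expression are shared. Even coating in mock cells shows that the construct reaches the right organelle and does not visibly cluster by itself. At MOI 0.5, roughly 39% of cells should initially be infected, which fits a response in about a third, although viral antigen staining would be needed to show that these are the same cells.

The colleague's concern is not excluded by the mock control, because excess protein might behave unusually only after stimulation. Choosing the strongest interferon inducer could also favour high expression. To overturn the interpretation, however, overexpression would have to create a new infection-dependent behaviour. Native IPS-1, also called MAVS, already signals by assembling into large aggregates on mitochondria after RIG-I activation, and both viruses activate that pathway. Local concentration is therefore a natural extension of its normal mechanism, especially in a clone that remains inducible. Extra protein could readily make the clusters larger or earlier, but is much less likely to be their sole cause.

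Another possibility is that infection fragments or bunches the mitochondria, making uniformly distributed FLAG look patchy. That would alter FLAG and MitoTracker together. It would not explain MitoTracker-positive mitochondria losing FLAG while others in the same cell gain it.

The pattern would support the conclusion that infection with either virus redistributes FLAG-IPS-1 among mitochondria, and the likeliest reading is that this reflects a real behaviour of IPS-1. It should be reported as an observation on the tagged protein in this clone, without assuming that its magnitude is native or that redistribution is required for interferon induction. Staining endogenous IPS-1 in infected parental cells would extend the claim directly to the native protein.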